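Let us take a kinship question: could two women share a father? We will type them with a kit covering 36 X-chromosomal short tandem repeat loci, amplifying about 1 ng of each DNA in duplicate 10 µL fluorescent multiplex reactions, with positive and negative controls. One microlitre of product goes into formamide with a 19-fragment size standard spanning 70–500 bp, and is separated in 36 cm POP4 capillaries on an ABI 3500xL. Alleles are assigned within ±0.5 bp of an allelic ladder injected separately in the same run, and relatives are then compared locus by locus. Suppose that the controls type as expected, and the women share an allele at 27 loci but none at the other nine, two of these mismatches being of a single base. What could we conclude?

A father passes his single X chromosome to every daughter. Two women with the same father should therefore share an allele at all 36 loci, apart from mutation or typing error. The question is whether those exceptions could account for nine mismatches.

Each sample runs in a different capillary or injection from the ladder, so temperature and polymer differences could shift its migration. The internal standard experiences the same conditions and corrects most of this. Its sequence and dye differ from those of the alleles, but the ladder closely matches the alleles in both respects, so that offset largely cancels too. Remaining variation is typically around 0.1–0.2 bp, whereas a wrong call needs more than 0.5 bp and would usually appear first as an off-ladder peak. Correct controls and concordant duplicates make it unlikely. The two single-base mismatches are the most vulnerable, also because incomplete terminal adenylation shifts products by one base, and they can be checked by co-injection. Even discarding both leaves seven that would require much larger errors.

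Mutation or an undetected paternal allele could remove a true match. At a rough rate of one to three mutations per thousand transmissions, 36 loci in two daughters would yield only about 0.1–0.2 mutations. Dropout is unlikely with 1 ng in duplicate. A primer-site variant on a shared paternal X could make both women appear homozygous for different alleles, but this would explain an isolated locus, hardly seven.

The 27 matches offer little counterweight, because unrelated women, each carrying two alleles, often share one at most loci by chance.

Assuming correctly identified samples, the results exclude a common biological father for practical purposes, and this does not depend on the two single-base differences. A formal report should give a likelihood ratio allowing for linkage and mutation. Other relationships, including a shared mother, remain possible.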